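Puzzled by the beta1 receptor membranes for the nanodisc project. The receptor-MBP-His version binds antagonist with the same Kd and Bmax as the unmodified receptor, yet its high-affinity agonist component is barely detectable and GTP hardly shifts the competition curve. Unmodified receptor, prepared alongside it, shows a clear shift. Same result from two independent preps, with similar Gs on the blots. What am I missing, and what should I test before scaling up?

The fusion is probably impairing Gs coupling. Antagonist binding shows that the receptor is folded, but the high-affinity agonist state and its GTP sensitivity require a productive receptor-Gs complex. Assuming MBP is on the C terminus, it sits on the side where Gs binds and could obstruct it, even at the end of a long, intact tail. Matching Bmax and Gs levels, with a working control alongside, argue against a shortage of Gs or a general assay problem.

The most direct test, if you have a protease site, is to cleave MBP off in the membranes. Run mock-treated fusion and protease-treated unmodified receptor alongside, confirm cleavage by blot, and repeat isoproterenol competition with and without 100 µM GTP or Gpp(NH)p. Use well-washed membranes, about 5 mM MgCl2, radioligand near its Kd and ascorbate to protect the agonist. Recovery of the shift would implicate MBP. Without a site, compare a transiently expressed receptor-His construct.

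The next possibility is that the fusion sits in intracellular membranes with little access to Gs, which a blot of crude membranes would miss. Check surface expression and compare full cAMP concentration-response curves with unmodified receptor at similar expression, since receptor reserve or a single saturating dose can hide poor coupling. Also titrate purified mini-Gs or the active-state nanobody Nb80 into the binding assay, up to a few micromolar. A normal increase in agonist affinity suggests that the receptor can activate and that access to endogenous Gs is limiting, although these smaller partners may fit where the heterotrimer cannot. No increase suggests obstruction or an activation defect, so sequence the whole insert and check for inherited thermostabilizing mutations or loop deletions, which can preserve antagonist binding while impairing activation.

I would hold the scale-up until one version shows coupling. If cleavage rescues it, keep MBP for purification and remove it before reconstitution. Otherwise, try moving MBP-His to the N terminus, away from Gs, or using a small tag alone. A longer flexible linker is another option, though length alone may not help. A receptor with no native signal peptide can still accept an N-terminal tag, but tolerance varies, so check the beta1 fusion's coupling and surface expression, and add a signal peptide if delivery is poor. Blot for tag loss too, since the beta1 N terminus can be clipped. Then confirm the GTP shift in a pilot nanodisc batch with added heterotrimeric Gs, since purification removes the endogenous G protein.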